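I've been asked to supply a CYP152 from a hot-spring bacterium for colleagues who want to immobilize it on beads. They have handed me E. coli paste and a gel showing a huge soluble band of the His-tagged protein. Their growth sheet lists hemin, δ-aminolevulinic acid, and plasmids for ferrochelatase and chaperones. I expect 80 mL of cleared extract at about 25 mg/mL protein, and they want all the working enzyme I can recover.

Most people would go straight to nickel resin. But those additives can still leave half the enzyme lacking heme, and much of that could be filled in the extract. I'll therefore add 0.02 mg hemin per mg total protein, or 40 mg if my estimate holds, and allow 16 hours before spinning, purifying and desalting. I'm hoping for three-quarters occupancy and half again as much holoenzyme. This homolog may behave differently, so I'll also purify a little without treatment and compare heme content and total activity.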